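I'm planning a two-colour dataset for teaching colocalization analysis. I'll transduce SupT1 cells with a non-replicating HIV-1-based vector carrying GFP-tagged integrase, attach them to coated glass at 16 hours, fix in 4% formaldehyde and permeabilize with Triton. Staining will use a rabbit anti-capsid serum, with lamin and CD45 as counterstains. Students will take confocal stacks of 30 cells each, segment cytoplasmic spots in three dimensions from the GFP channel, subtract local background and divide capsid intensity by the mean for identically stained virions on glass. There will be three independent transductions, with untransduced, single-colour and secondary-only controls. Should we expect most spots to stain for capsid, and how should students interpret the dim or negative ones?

Yes, most cytoplasmic spots will probably stain, although I would not promise a percentage. Capsid can stay with the viral complex all the way into the nucleus. By 16 hours, however, many successful particles will have left the cytoplasm, enriching the remainder for stalled cores and, especially with a VSV-G envelope, virions held in endosomes. A bright spot therefore need not be on its way to integration.

Dim spots invite the conclusion that uncoating has begun, but only part of a virion's capsid protein is built into its core. The rest disperses at fusion, so an intact core could score well below your virions on glass. Staining also depends on how many epitopes the antibody can reach, and lattice packing, bound host proteins and fixation may all reduce that number. A negative spot could reflect real capsid loss, masking, degradation or a GFP-integrase aggregate that never had a core.

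Exhaustion of the antiserum is unlikely, because incoming particles supply little antigen and a standard vector makes no new Gag to compete for it. Your controls address autofluorescence, bleed-through and nonspecific secondary binding, while segmenting on GFP avoids selecting for capsid positivity. Space is tighter, since SupT1 cells have only a thin rim of cytoplasm, but lamin and CD45 should let students recognize spots too close to either boundary to assign confidently.

Run the experiment as designed. Have students show the distribution of normalized intensities for each transduction, judging detection against capsid-channel background in the untransduced cells. They should describe dim spots as having less accessible capsid than the average virion, and negative spots as having none detectable. Explaining why a ratio of 0.4 does not mean a core is 60% uncoated could be the most useful part of the lesson.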